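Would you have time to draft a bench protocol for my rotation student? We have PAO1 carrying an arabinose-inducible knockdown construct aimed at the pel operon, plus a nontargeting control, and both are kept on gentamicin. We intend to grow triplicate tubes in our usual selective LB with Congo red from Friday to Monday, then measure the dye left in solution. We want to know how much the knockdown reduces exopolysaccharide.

Monday's readings will reflect whatever dye escapes the pellet. Dye attached to matrix is spun out, but so is dye that has become insoluble, and gentamicin precipitates Congo red in the LB used for PAO1 assays. That is a practical observation rather than the result of a controlled study, but it makes your selective broth unsuitable, since absorbance cannot separate the two losses. The essential change is to take gentamicin out of every assay tube.

1. Maintain both strains with 50 µg/mL gentamicin until the assay.

2. On Friday, inoculate the triplicates into Lennox LB containing 40 µg/mL Congo red and your working arabinose concentration, with no gentamicin. The nontargeting control gets the same medium.

3. Prepare a tube of that medium without bacteria, and a wild-type culture without dye. Neither receives gentamicin.

4. Leave all tubes unshaken at 37°C for 3 days.

5. On Monday, break up the cultures by vortexing and pipetting. Plate dilutions of the plasmid strains on agar with and without gentamicin.

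6. Centrifuge the samples and controls at 14,000 g for 5 minutes, and measure each supernatant at 490 nm.

7. Subtract the dye-free wild-type reading from each sample to obtain A. With R as the reading of the bacteria-free medium, calculate percent binding as 100 × (R − A) / R.

8. Divide the selective colony count by the nonselective count, allowing for dilution, to find the fraction that retained the marker.

The last step matters because plasmids can be lost over a weekend without selection, so unchanged binding alone would not show that the knockdown is ineffective. Where loss is substantial, the first things to try are a shorter incubation or an integrated construct. When the paired counts are close, have your student report the knockdown's effect as the difference in mean percent binding between the two gentamicin-free sets.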